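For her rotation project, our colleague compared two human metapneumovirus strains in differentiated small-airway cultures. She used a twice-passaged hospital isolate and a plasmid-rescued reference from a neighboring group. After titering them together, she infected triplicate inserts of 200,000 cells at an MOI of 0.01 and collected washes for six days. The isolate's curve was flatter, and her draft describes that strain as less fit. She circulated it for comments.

The measurements look careful, but this design cannot distinguish a weak strain from an inhibitory stock. The passaged material may hold more defective interfering particles, which compete with intact virus without registering in the titer. An MOI of 0.01 does not reliably dilute their effect away.

She should repeat the comparison at 0.001, 0.01 and 0.1, meaning 200, 2,000 and 20,000 infectious units, in triplicate within one batch. The lowest dose should be declared primary in advance. If it leaves any insert uninfected, she should triple it for both viruses.

The analysis should test log titers for a strain-by-dose interaction, with repeated washes accounted for. Her claim is supported if the isolate lags before the plateau at all inputs. If the strains agree at 0.001 and separate only above it, she should report a probable stock effect.

That reading rests on limited evidence and would not prove that defective particles are present. She can check by comparing genomes per infectious unit and rerunning the outer doses with a separately prepared stock of the isolate.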